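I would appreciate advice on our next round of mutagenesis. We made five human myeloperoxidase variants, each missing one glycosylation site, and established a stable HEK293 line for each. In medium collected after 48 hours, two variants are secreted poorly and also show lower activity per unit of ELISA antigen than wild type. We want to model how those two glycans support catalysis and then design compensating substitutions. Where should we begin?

Ordinarily one would treat those ratios as catalytic defects and start modelling, but they also record damage after secretion. Hydrogen peroxide in the medium permanently inactivates MPO without removing it from the ELISA count. Poor secretors probably suffer most, so your two variants might be catalytically normal. Settle that first.

1. Regrow wild type and variants in complete medium containing catalase, away from light, with daily replacement. This is the decisive change. No optimum is established, so titrate from around 0.5 µM and use one dose that saturates the benefit in every line.

2. Run parallel cultures lacking catalase, plus untransfected HEK293 receiving it.

3. Harvest into 50 nM catalase and 1 mM PMSF, remove debris and keep at −80°C.

4. Bind MPO to antibody-coated wells and wash out the catalase, which would otherwise deplete the assay's peroxide. Develop with TMB, and measure antigen separately.

5. Using one purified calibrator, calculate 100 × active/total.

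Model only the deficits that remain under full protection. If a variant recovers to wild-type levels, investigate its poor secretion instead.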